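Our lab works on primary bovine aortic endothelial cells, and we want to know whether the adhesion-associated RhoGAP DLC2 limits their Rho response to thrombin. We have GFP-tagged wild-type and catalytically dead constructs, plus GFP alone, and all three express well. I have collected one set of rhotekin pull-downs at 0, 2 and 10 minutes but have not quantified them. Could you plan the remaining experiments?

Make live imaging of active Rho at the basal membrane your main experiment. A lysate pools the whole cell, so it can hide a GAP that acts locally. The related protein DLC1 can essentially abolish the basal thrombin response in endothelium while pull-downs still show efficient activation. That evidence rests on few cells under overexpression and may not extend to DLC2, so run a pilot to set your sample size.

1. Coexpress each construct with dT-2xrGBD, a red sensor that binds endogenous Rho-GTP. Keep both controls, since a dead GAP can act as a dominant negative.
2. Plate at matched density on fibronectin-coated glass. Use the lowest sensor expression that gives a clear control response.
3. Use total internal reflection fluorescence (TIRF) microscopy with focus lock and a fixed angle. This is essential, because the sensor moves to the membrane without getting brighter. Include GFP-negative neighbors as internal controls.
4. Record every 10 seconds for 3 minutes, add thrombin, and continue for 12 minutes.
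5. Calculate F(t)/F0, where F(t) is the background-subtracted mean intensity in the cell's footprint and F0 is its prestimulus average.
6. Compare constructs at a preset time of about 2 minutes, across three or more independent experiments. GAP-dependent inhibition flattens the wild-type curve while both controls climb.
7. Track footprints and check a vehicle addition and an inert membrane marker, because contraction and detachment also alter the signal.

Normalization removes resting differences, so assess those through stress fibers, focal adhesions, traction forces or phospho-cofilin staining.

Continue the pull-downs in parallel, blotting total RhoA too. Lost basal recruitment with preserved bulk activation supports local inhibition, whereas a global decrease would make bulk assays adequate. The imaging cannot identify the Rho isoform or prove that DLC2 acts at adhesions.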